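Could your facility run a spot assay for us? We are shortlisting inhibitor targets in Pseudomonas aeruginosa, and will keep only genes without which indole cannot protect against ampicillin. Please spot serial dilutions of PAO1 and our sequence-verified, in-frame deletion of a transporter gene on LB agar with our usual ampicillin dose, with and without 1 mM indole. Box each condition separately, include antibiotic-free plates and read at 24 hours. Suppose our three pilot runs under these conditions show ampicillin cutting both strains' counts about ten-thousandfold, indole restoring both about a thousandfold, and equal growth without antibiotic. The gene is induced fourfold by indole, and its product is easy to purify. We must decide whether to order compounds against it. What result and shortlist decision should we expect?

Your pilots already use the conditions you are requesting, so I would start with their arithmetic. Ampicillin leaves about one cell in ten thousand, and indole brings that back to about one in ten, in both strains. Your rule requires that rescue to disappear in the deletion, so the question is whether something could be faking it.

Indole evaporates and can reach neighbouring plates, but separate boxes deal with that, and stray vapour would tend to shrink the difference between treatments anyway. It can also stress membranes and slow growth, yet the strains grow equally without antibiotic. Its solvent could affect survival too, although a thousandfold rescue from a small volume is unlikely, and would offer no evidence that this transporter matters.

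Ampicillin induces the AmpC beta-lactamase as well as killing cells, so crowded spots can destroy the drug around them. That could exaggerate growth at the dense end of a series, but your rescue extends across three tenfold dilutions. The drug also decays in warm agar, though the large kill shows that plenty remains active. Nor is the assay at its ceiling, since rescued counts are still about tenfold below the untreated ones.

The deletion is verified and in frame, which makes leftover function or disruption of downstream genes improbable. Another transporter might compensate, but it would presumably do the same when you inhibited this one. Fourfold induction tells you that the gene responds to indole, and easy purification tells you that screening would be convenient. Neither shows that protection depends on it. A twofold contribution could hide in a spot assay, but would fall far short of your criterion.

I expect a facility run to show the same roughly thousandfold rescue in both strains, so I would drop the gene and order no compounds against it. With three concordant pilots, I am very confident of that decision. The assay is straightforward to run, but I would save the slot for your next candidate.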